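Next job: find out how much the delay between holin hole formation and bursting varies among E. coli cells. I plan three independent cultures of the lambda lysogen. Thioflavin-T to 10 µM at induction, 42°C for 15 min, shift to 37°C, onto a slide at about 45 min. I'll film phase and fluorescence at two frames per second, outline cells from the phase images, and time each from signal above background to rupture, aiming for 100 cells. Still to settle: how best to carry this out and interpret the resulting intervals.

What does thioflavin-T actually report? It brightens on binding RNA and other cell contents, so I am watching access to the cytoplasm, which a holin lesion should increase abruptly. It is also a cation that can enter energised cells, so could 45 minutes of loading mimic a hole? The outer membrane and efflux limit that uptake, and it should produce a steady or drifting baseline over minutes. To spoil the timing, it would have to swamp or imitate a jump occurring seconds before rupture, which seems unlikely. Without holes, I would expect only that baseline, which a holin-defective lysogen would show. An endolysin-defective lysogen should brighten without bursting.

My other concern is the slide. Lambda normally lyses at roughly 50 minutes, and oxygen depletion under a coverslip can trigger holin early. That mainly shifts when the hole forms, and should matter less to the subsequent delay, since endolysin has already accumulated. I would still mount promptly, hold 37°C, use gentle illumination and check that intervals do not drift with time on the slide.

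I would go ahead, defining onset as a sustained rise above each cell's own preceding baseline and rupture as the first loss of phase contrast. Cells already bright, or bursting without a detectable rise, should be tallied separately. I expect delays of roughly seconds to tens of seconds, and would report their median and spread by culture. They slightly underestimate the true delay because dye entry takes time, and differences below about a second are unresolved.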